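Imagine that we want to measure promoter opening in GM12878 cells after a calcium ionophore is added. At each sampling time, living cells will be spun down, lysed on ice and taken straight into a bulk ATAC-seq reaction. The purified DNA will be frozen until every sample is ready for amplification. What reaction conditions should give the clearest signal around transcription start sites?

Begin with where the reads come from. Tn5 inserts adapters into DNA that it can reach, and active promoters are especially exposed. Insertions therefore accumulate around transcription start sites (TSSs). Dividing their density there by the density in flanking DNA gives TSS enrichment, so the best conditions are those that favor promoter insertions over background.

That balance depends on the state of the chromatin when it meets the enzyme. Formaldehyde fixation lowers enrichment, and in fixed human B cells, raising tagmentation from 37 °C to 55 °C recovers part of the loss. In native B-cell nuclei, the same increase lowers enrichment. The choice of temperature thus follows from whether the nuclei have been crosslinked.

Here, living cells pass directly through lysis into the reaction. Their nuclei are native, and the only preservation step comes after the insertions have been made. There is no fixation loss to recover.

The ordinary protocol follows. Tagment every ionophore sample and control at 37 °C for 30 minutes, purify the DNA, and freeze it for amplification as planned.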